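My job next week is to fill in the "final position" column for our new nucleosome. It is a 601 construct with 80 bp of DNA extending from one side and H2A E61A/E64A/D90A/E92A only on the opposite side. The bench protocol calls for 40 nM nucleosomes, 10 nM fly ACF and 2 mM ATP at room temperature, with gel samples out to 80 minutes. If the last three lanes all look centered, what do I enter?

Each lane is a snapshot of a population being moved by too little enzyme to serve every nucleosome at once. That shortage prolongs intermediates. With the only good patch on the flanking side, my construct can center early and head toward an end only overnight or over days. Three matching lanes could just be three views of an unfinished reaction.

I need a second course at 100 nM ACF. It costs ten times the enzyme, but shows both phases on an ordinary schedule. I'll also make enough of the 10 nM mix for an aliquot at about 17 hours. The long delay is known from just one preparation, so ours may keep different time. If the two tests disagree, the bands haven't settled or I can't get the extra ACF, I'll sample near 90 hours too, without assuming that means completion.

An old reaction could shift bands by itself, so no-ATP and wild-type tubes stay out just as long. If either deteriorates, I fix that first.

I'll enter "centered" if both tests stay that way. If the mutant alone moves on, and only with ATP, I'll enter "centers transiently, then moves toward an end."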